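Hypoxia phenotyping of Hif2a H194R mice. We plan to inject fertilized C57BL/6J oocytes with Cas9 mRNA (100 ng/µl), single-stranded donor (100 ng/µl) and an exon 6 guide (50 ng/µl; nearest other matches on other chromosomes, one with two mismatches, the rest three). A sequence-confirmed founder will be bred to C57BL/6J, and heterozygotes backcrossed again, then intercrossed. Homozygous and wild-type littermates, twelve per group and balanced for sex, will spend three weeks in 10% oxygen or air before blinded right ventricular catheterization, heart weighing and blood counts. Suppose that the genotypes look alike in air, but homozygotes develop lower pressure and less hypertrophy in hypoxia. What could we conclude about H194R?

Right ventricular pressure reflects pulmonary resistance and flow, while ventricular weight records the sustained load. If H194R did nothing, both should rise similarly in hypoxic littermates.

An off-target Cas9 mutation could mimic protection, particularly at the two-mismatch site. However, it would have to arise, survive two outcrosses, affect this phenotype and then concentrate in your homozygotes. The candidate sites lie on other chromosomes, so they segregate independently of Hif2a and should be spread across both littermate groups. That makes this explanation very unlikely.

Pressure could also fall because of lower cardiac output or less viscous blood. Anesthetic depression during catheterization would not reduce heart weight, so the two readouts agreeing argues against a measurement artifact. A smaller hematocrit rise could contribute, and your blood counts will show it, but that would itself be an effect of the variant.

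You could conclude that homozygous H194R attenuates hypoxia-induced pulmonary hypertension and right ventricular hypertrophy in these mice, with no detected baseline effect on those measures. Support this with the genotype-by-oxygen interaction. The result fits partial loss of HIF-2α function, although it does not establish the molecular mechanism or the responsible tissue.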